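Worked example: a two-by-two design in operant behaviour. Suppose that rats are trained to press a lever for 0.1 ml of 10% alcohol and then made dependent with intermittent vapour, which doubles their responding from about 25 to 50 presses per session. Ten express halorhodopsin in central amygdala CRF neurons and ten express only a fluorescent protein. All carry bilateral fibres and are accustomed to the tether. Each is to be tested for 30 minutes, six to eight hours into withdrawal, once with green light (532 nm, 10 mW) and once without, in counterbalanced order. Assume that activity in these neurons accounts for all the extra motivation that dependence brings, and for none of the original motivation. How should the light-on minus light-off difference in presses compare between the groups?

The difference should be about −25 presses in the halorhodopsin group and about zero in the fluorescent-protein group.

With the light off, both groups are dependent and in withdrawal, so both press about 50 times. With the light on, effective silencing removes the motivation added by dependence and leaves the original motivation intact, bringing the halorhodopsin rats back to about 25. The controls have no light-driven pump and stay near 50. Incomplete silencing would give a somewhat smaller fall.

Could the rats press less simply because the procedure makes pressing harder? Surgery, fibres and tether are present in both sessions, so their effects cancel within each rat. At 10 mW, tissue warming is modest, and any effect of warmth or visible light is shared by the controls. That leaves a motor deficit from silencing these particular cells, which would have to be substantial to limit a task requiring fewer than two presses a minute. Inhibiting a small population in the central amygdala is unlikely to disable so undemanding a movement, so the prediction stands. Counterbalancing also keeps test order from favouring either light condition.

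The result is therefore a group-by-light interaction, calculated as (25 − 50) − (50 − 50) = −25 presses. For the halorhodopsin rats, that means earning about 2.5 ml of alcohol solution instead of 5 ml, a return to their intake before dependence.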